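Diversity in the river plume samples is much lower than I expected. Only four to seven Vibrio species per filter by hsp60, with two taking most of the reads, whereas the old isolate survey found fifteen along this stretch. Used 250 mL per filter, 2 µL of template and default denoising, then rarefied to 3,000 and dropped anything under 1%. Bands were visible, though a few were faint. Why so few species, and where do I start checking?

The 1% cutoff is my first suspect. At 3,000 reads it removes anything with fewer than 30, and when two species dominate, most others will fall below that. The comparison is also uneven, because the isolate survey presumably pooled sites and dates, and culture can recover very rare species. Four to seven per filter may well be right for the common ones.

Start with the data you have. Go back to the unrarefied table, remove the cutoff and count species across all filters, keeping variants that recur and are well above your blanks. If the total approaches fifteen, little is wrong. Check what fraction of reads is actually Vibrio, too, especially if your primers are universal.

Next, follow read losses through the pipeline. The universal hsp60 amplicon is long enough that paired reads barely overlap, so default filtering and merging can discard much of the data. If you see a large drop, rerun with forward reads only. Also look for variants assigned only to genus, and confirm that all fifteen species are in your database under their current names. Older biochemical identifications may themselves be wrong.

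The faint bands point to too few template copies as the next cause. Assuming a 100 µL elution, 2 µL represents just 5 mL of water before extraction losses, so rare species may never reach the tube. Run a Vibrio qPCR neat and at 1:10. Fewer than a few hundred copies per reaction makes species near 1% unreliable, while a shift well under 3.3 cycles indicates inhibition and calls for a cleanup. For low copies, pool triplicate PCRs with 5 µL each, and next time filter 1 L if clogging allows and elute in 50 µL.

If particular species are still missing, check for primer mismatches and sequence a mock community, ideally made from counted cells of the old isolates. If your top two include V. vulnificus or V. cholerae, use the mock to check for inflation too. Vibrio-targeted hsp60 can overrepresent both, possibly through primer affinity and their second gene copy, pushing weakly amplified species under your cutoff. For a full species list, add alkaline peptone water enrichments, treating those results as presence only.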